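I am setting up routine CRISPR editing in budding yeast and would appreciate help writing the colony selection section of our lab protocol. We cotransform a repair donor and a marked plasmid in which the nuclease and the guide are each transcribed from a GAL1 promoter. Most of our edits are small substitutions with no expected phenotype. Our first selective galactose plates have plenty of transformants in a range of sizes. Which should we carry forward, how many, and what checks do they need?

Write the protocol around picking small colonies. It seems reasonable that the largest would be those that have been edited and escaped cutting, but your plasmid contains a repeated promoter. Recombination between the copies tends to give large colonies with poor editing, most likely because the marker survives while some of the cutting machinery is lost. Intact plasmids slow their hosts through nuclease expression and break repair, even when the substitution costs nothing.

1. Begin every project by counting GAL1 promoters on the map. Apply the size preference when there are two. With one, sizes also vary but are not known to predict editing. Other repeated elements would need their own testing.
2. Plate on selective galactose at a density low enough that colonies do not compete. Incubate at 30°C until the small ones can be lifted, usually four to five days.
3. Leave the largest aside and collect eight to twelve small colonies that stand alone. Enter the size class in the notebook before restreaking.
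4. Genotype each using PCR primers that bind outside the donor arms, with a diagnostic digest where the edit allows one. Send only clear positives for sequencing, and never accept a clone on size alone.
5. Estimate the edited proportion p from that first set. Round ln(0.05)/ln(1 − p) up to get the number to screen for a 95% chance of one or more edited clones. At p = 0.5, that is five.
6. For each new vector, type several large colonies too. The guidance comes from a narrow family of plasmids, so measure the difference in your own.
7. Remove the plasmid and confirm that growth matches the parental strain. Continued slow growth suggests a petite mutation or a damaging edit.

Add a note that large colonies on a donor-free control may carry recombined plasmids and are insufficient grounds for redesigning a guide.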